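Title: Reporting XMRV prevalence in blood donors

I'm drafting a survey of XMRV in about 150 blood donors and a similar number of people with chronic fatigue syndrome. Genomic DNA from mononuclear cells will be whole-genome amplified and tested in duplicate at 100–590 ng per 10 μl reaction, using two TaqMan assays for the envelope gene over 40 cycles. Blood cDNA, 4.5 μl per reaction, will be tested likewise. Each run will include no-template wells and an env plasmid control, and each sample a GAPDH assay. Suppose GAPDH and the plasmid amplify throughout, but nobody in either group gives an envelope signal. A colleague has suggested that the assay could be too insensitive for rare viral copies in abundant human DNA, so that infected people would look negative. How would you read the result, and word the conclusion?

The sensitivity objection can be sized from the input. At about 6.6 pg per diploid cell, 100–590 ng represents roughly 15,000–90,000 cell equivalents per well. A working TaqMan assay ordinarily detects around ten copies or fewer in that much DNA, so one provirus per few thousand cells should register. Whole-genome amplification cannot add copies absent from the starting aliquot and may represent loci unevenly, but scattered integration sites are unlikely all to drop out.

GAPDH shows that the samples are amplifiable, and the plasmid shows that the envelope reactions work. Neither establishes the exact detection limit, which a plasmid dilution in human DNA would supply. However, to conceal a common infection, every carrier would have to fall below that limit in both assays, in duplicate, and in cDNA too. An occasional very low-level carrier could be missed, but wholesale failure is unlikely.

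A negative result is also what the biology predicts. XMRV arose by recombination of mouse retroviral sequences during xenograft passage of a human tumour, and its apparent detection in patients is attributable to laboratory contamination.

The result should therefore be read as a credible negative. Suitable wording would be: “XMRV env sequences were not detected in mononuclear cell DNA or blood cDNA from approximately 150 donors or 150 people with chronic fatigue syndrome. The prevalence of detectable infection was 0% in each group, with a one-sided 95% upper confidence limit of about 2%. These results provide no evidence of XMRV infection in either group or of an association with the syndrome.”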